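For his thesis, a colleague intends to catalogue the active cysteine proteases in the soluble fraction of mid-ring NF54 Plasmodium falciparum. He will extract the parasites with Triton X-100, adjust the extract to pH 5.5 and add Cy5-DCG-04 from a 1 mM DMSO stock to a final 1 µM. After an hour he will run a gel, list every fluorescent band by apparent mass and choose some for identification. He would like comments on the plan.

The concentration, pH and labelling time are suitable, but the probe should be treated with base before it meets the extract. Standard Cy5-DCG-04 is an ethyl ester. Under his conditions it labels a number of proteins, and only a few are active cysteine proteases. The others remain labelled after preincubation with ALLN, so his catalogue would contain false entries. Dilute NaOH makes the labelling visibly more specific.

He should proceed as follows.

1. Mix 1 µl of the 1 mM stock with 8 µl of water, then add 1 µl of 100 mM NaOH. This gives 100 µM probe in 10 mM NaOH and 10% DMSO. Incubate it for 1 h.
2. Meanwhile, divide the extract. Preincubate the control portion with 10 µM ALLN for 30 min, and give the other portion the same volume of solvent.
3. Add 1 µl of treated probe to 99 µl of each portion, for a final 1 µM. Label for 1 h at room temperature and pH 5.5.
4. For the first gel, also label two portions with 1 µM untreated probe, one preincubated with ALLN and one without.
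5. Stop the reactions with sample buffer, run equal amounts of protein on one SDS-PAGE gel and scan for Cy5.
6. Compare the four lanes to confirm that treatment keeps the inhibitor-sensitive bands and reduces the remainder.

In the thesis, he can offer hydrolysis of the ester to the free acid as the probable reason for the improvement. He should not present it as proven, because the base could be destroying a reactive impurity instead. The procedure is useful either way.

The ALLN lane belongs in every later experiment too, since a band is not necessarily a protease just because the treated probe labels it. He should make treated probe his routine reagent and catalogue only the bands that ALLN removes.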